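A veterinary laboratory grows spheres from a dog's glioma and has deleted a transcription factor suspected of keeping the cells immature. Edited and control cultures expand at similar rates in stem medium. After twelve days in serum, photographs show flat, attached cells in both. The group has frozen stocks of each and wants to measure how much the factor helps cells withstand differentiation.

Keep the cultures in serum for four to five weeks, and count the floating spheres that return. This follows from how such cultures change.

Suppose a fraction f of N seeded cells can resist serum. Early pictures are dominated by the other N(1 − f) cells. If f is below one percent, abolishing resistance barely alters those pictures. After two to three weeks of increased death, however, resistant cells may grow into spheres. Their number depends roughly on Nf, so the same defect can now appear all-or-none. The design therefore needs time, many cells and retention of anything floating.

1. Use stocks never exposed to serum, because acquired resistance lingers for around ten weeks.
2. Seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Maintain stem-medium cultures to check general fitness.
3. Continue through the deaths without passaging. Twice-weekly half changes, with floating cells returned, are reasonable though not optimized.
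4. Photograph weekly, and let a control pilot fix the counting day.
5. Score ten random fields per flask in three independent experiments. Total spheres = mean per field × flask area ÷ field area.
6. Take RNA at baseline, day 3 and week 10. At week 10, assay spheres and attached cells separately for the target protein, OLIG1 and FN1. Attached controls may silence the factor, so pooling dilutes the contrast.
7. At weeks eight to ten, replate each fraction in both media, and track viability and spheres for a month.
8. Test rescue with a guide-resistant gene, which may be partial. Also repeat with 10 to 20 cultures grown from one to three cells each. Spheres in nearly all controls favor plasticity over a pre-existing subclone.

Support comes mainly from a little work in human H3K27M lines, so pilot the canine controls first. If they yield no spheres within a few months, this readout is uninformative.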